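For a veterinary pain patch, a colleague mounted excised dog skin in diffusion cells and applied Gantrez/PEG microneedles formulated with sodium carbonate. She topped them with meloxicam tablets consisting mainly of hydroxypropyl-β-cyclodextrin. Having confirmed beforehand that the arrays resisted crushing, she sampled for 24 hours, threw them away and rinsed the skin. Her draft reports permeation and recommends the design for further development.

The recommendation is premature because she never checked that the needles came back whole. Crush-resistant Gantrez/PEG can still leave tips embedded after a day's contact with cyclodextrin-rich tablets. This is not established for canine skin, so she should repeat the full exposure, examining needles and unrinsed punctures under magnification. She should add tablets made with glucose instead of cyclodextrin, plus citric-acid-crosslinked PVA/PVP arrays under her own tablets. Neither is expected to fragment. If only her original combination does, she should change the hydrogel and report permeation for the intact pairing.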